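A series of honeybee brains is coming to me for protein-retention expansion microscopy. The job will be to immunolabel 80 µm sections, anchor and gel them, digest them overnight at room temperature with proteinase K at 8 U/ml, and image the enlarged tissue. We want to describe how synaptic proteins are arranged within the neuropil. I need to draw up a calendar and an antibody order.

Tissue imaged after expansion is generally less bright than tissue mounted conventionally. My instinct would be to accept that, since a night in protease hardly sounds as though it leaves any targets. Yet another pass through the antibodies does seem to raise the signal, if anecdote can be trusted.

Perhaps digestion uncovers surviving epitopes, or perhaps new secondary catches anchored pieces of the old primary. Both are guesses, and repeating both antibodies covers either.

My calendar therefore reads: stain, anchor, gel, digest, repeat primary and secondary exactly as before, expand. The first staining stays, because I do not know that the second could replace it. The addition costs four to seven days and doubles my order.

One brain goes ahead of the rest. I will compare single staining, repeated secondary and a full repeat, alongside a control that sees secondary twice and no primary. Settings and depth will match, and I will adjust for each gel's expansion. Given brighter structures and a dark control, I will use the full repeat, or secondary alone if equally good. If specific signal is no higher, I will cross the round out.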